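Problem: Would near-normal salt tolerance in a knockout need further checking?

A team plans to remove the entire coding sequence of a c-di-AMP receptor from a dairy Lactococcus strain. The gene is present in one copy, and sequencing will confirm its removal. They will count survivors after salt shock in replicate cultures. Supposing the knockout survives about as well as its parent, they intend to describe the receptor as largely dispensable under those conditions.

Assessment: The conclusion would be sound. Mild phenotypes need a binding check when a pocket has been altered by substitutions, since the remaining protein might still hold its ligand. Two alleles of one pocket can give very different answers, as they do for DNA damage survival at ppGpp Site 1 of E. coli RNA polymerase. A complete deletion leaves no receptor to bind anything.

Action: Divide colony counts after the shock by counts before it, and compare the strains. If the fractions are similar, report the receptor as largely dispensable for surviving this salt shock.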